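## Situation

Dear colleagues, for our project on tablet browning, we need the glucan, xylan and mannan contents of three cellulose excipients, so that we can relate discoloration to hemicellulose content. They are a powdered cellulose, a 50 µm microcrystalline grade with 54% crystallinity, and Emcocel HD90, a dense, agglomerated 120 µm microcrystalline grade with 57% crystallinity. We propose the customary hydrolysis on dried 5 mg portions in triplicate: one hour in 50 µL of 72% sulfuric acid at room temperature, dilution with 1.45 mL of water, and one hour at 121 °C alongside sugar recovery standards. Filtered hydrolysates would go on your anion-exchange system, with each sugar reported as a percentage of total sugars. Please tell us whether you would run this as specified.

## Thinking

Thank you for the details. Your dilution gives roughly 4% acid, which is appropriate for the second stage. That stage destroys some sugar, especially xylose, but the recovery standards give a reasonable correction. Measuring small xylose and mannose peaks beside abundant glucose is a routine chromatographic matter. The crystallinities, 54% and 57%, are also too close to suggest very different reactivity.

The physical form is more troubling. Concentrated acid must penetrate and dissolve the cellulose during the first hour, because the dilute stage does little to intact crystalline material. It is also a viscous swelling agent, and you have only 50 µL, with no stirring specified. It can turn the outside of a dense agglomerate into a gel that shields the core. The fine grade may dissolve completely while HD90 does not, whatever their crystallinities.

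Would incomplete dissolution cancel when sugars are expressed as percentages? It would only if the residue had the same composition as the dissolved material. Hemicelluloses are generally more accessible and also hydrolyse in hot dilute acid, so the residue should be mostly glucan. Filtration would remove that evidence, the already soluble standards would not register it, and normalisation would bring the total back to 100%. For illustration, a sample with 2% xylan would read nearly 4% if all its xylan but only half its cellulose were released. Triplicates could agree closely, and you might attribute a particle effect to hemicellulose when interpreting browning.

We would therefore not run it quite as specified. We are fairly sure of the direction of this bias, although whether HD90 actually suffers from it is a risk we cannot settle from the specifications.

Please grind all three materials to a similarly fine powder and work them into the acid with a glass rod until no particles remain. Then calculate the recovered anhydrosugars against the weighed dry mass before normalising, accepting the compositions only when all three totals are similar and near complete, say above 90%. On that basis, we would be glad to run your hydrolysates.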